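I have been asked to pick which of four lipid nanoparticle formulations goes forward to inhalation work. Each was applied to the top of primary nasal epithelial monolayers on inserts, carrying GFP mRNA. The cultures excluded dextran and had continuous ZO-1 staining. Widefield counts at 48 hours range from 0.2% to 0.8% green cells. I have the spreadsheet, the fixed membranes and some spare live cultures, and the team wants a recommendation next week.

First I must locate each green cell in confocal XZ and YZ views. Unpolarized cells can sit on a sealed sheet and supply all of a signal this small, so the apparent winner might just transfect those best. I will rank by positives sharing the junctional belt divided by all cells sharing it, tallying overlying cells separately. Epithelia can also expel cells after entry, so before dismissing the overlying positives I will compare undosed inserts, image earlier time points and search apical washes for shed green cells.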